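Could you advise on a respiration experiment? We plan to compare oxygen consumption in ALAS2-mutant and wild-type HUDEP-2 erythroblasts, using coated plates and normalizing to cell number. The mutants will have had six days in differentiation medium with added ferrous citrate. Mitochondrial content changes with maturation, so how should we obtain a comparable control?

Your mutation could affect the yardsticks used for matching, and yardsticks bent by one influence will still agree. Two inhibitors can similarly understate a fungus's need for an enzyme, perhaps because the cell keeps both out, whereas gene deletion reveals the dependence.

Your obvious yardsticks are CD71 and CD49d. Both can decrease in these heme-deficient cells despite less mature morphology, possibly owing to iron loading. Sorting on them could give you controls older than your mutants, confounding respiration with stage.

Instead, stage May-Grünwald-Giemsa cytospins blind, concentrating on size and nuclear condensation. Check whether 1 mM 5-aminolevulinic acid during differentiation relieves the mutant's lag. Then start wild type later, so that it reaches roughly day 4.5 on assay day, and confirm on slides that its mix of stages closely matches the mutant's, adjusting the timing if it does not.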